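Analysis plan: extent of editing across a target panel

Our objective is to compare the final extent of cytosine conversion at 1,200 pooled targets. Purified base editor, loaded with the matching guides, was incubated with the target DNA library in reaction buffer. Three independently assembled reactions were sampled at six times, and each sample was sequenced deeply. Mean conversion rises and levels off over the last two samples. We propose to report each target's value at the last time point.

A hasty analysis that discarded the late samples, as is sometimes necessary in cellular screens, would understate final conversion at slowly edited targets.

That precaution belongs to dividing cells that constitutively express a cytosine editor. From about three weeks after infection, their measured editing and replicate agreement can decline, possibly because cells with little activity overgrow the others. Such screens call for pooling reads from a confirmed stable period, provisionally days 10–17.

Our reactions contain purified components in buffer. Nothing multiplies during incubation, so unedited molecules cannot outgrow edited ones. We will therefore use the last time point as proposed.

Targets will be included if they have at least 100 endpoint reads in all three reactions. For each cytosine, we will divide C-to-T reads by total reads within each reaction. After comparing reactions by correlation and mean squared difference, we will report the mean and standard deviation of the three values. Earlier samples will be displayed as progress curves and will not enter the endpoint estimate.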